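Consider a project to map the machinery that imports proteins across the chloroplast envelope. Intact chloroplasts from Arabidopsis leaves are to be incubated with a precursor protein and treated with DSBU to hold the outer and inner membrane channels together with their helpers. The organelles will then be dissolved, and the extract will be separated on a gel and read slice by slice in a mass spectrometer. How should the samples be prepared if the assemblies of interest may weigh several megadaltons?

Roughly, an assembly's signal equals its abundance multiplied by the fraction extracted, the fraction remaining intact and the efficiency of detection. Digitonin is customary because it protects the intact fraction, which SDS ordinarily destroys.

Prior cross-linking changes the balance. The more DSBU the chloroplasts receive, the less protein digitonin yields, although linking after solubilization costs no such signal. Possibly the links fasten the crowded thylakoids together, but that is conjecture. Meanwhile, covalently joined subunits no longer need a gentle detergent to stay attached. SDS thus becomes a reasonable choice, and it puts more protein and identifiable links into the 2–9 MDa zone than milder agents do. The procedure follows from this.

1. Incubate the chloroplasts in 1 mM DSBU at room temperature for 2 hours.
2. Solubilize them in 1% (w/v) SDS at room temperature for 20 minutes.
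3. Begin with a large-pore gel and a cathode buffer containing 0.1% SDS, omitting Coomassie throughout.
4. Expect pale lanes, and use mass spectrometry to check for co-migrating channel subunits and cross-linked peptides in the highest slices.
5. Load one gel with four samples: the direct SDS extract, an SDS extract made without linker, and digitonin and dodecyl maltoside extracts given SDS after clearing.

Is this sure to recover larger import assemblies? No, it is not. The lead of SDS over other detergents has had very little testing, and material near the top may consist of ordinary complexes slowed by unfolding or by the running conditions. The fifth step helps you tell. If only the direct extract has extra linker-dependent material at high mass, better recovery is supported. If a mild extract looks the same, suspect a change in mobility.

Go ahead with 1 mM DSBU and 1% SDS, include the four-sample gel, and describe every size as an apparent mass.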